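Something can happen without producing the sign by which we usually know it. In cochlear-implant users, the brain can track shallow ripples in a pulse train, as rhythmic EEG activity shows, while giving no detectable response to their onset. Relying on the onset response understates sensitivity.

In yeast, a mutant can correctly mend a broken nutritional gene, as its sequence shows, yet fail on the plate that selects for that gene. Plate counts then understate repair. Neither gap is explained, but both are exposed by measuring the event another way.

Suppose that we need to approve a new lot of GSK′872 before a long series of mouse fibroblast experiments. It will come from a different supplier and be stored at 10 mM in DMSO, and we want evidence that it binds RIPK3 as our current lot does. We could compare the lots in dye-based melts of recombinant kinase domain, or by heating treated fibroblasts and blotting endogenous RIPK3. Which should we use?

An acceptance test based on a knock-on effect is fair only where good material produces that effect. Elsewhere it fails good and bad alike. Binding is our equivalent of tracking or repair, and the cellular shift is our onset response or selective growth. Depending on it would have us return a sound lot.

This is because authentic GSK′872, for unknown reasons, does not detectably shift RIPK3 in cells, even at 20 µM. It does shift the purified domain, so proceed as follows.

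1. Prepare 6–12 µg of mouse kinase domain per 25 µl with SYPRO Orange.
2. Add vehicle or either lot, diluted threefold from 30 µM.
3. Heat from 25 to 80 °C at 1 °C per minute.
4. Approve the new lot if both give comparable shifts and comparable inhibition in a kinase assay.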